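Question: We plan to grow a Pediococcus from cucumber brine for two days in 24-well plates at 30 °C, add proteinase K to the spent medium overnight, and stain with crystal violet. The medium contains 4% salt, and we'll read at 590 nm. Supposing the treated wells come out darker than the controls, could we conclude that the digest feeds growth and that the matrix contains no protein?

Best answer: Your treatment acts on the very material that generates your signal. Whenever that is so, a reading can move because the quantity has changed, or because each unit now responds differently, and one number can't separate the two.

Here the quantity is biomass surviving the washes, and the response is how much violet it binds. A layer whose proteins have been cut might remain in place and take up more dye. You would then report growth that never occurred, and declare protein absent because of an effect of digesting it.

Neither conclusion follows. In at least one salt-tolerant lactic acid bacterium, protease and periodate both increase staining, possibly by opening up the layer without releasing it. For your Pediococcus that is only a suspicion, so check it. Give controls the enzyme's complete buffer, include cell-free blanks, and measure attached cells or confocal biovolume in parallel wells. More colour with equal or less biomass would point to altered dye binding. More biomass would point to growth or to better retention during washing.

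To look for the scaffold, add a DNase I arm with its own buffer control. Extracellular DNA may hold together even a two-day biofilm, and DNase can lower staining in spent medium with 6% salt.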